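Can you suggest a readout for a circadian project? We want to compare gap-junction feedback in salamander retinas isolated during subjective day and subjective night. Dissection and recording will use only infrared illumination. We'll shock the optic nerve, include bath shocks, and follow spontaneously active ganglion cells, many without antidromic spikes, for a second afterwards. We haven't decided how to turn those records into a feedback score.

Light resetting the clock is the obvious fear, but working under infrared deals with it.

The harder issue is using an evoked response as a gauge of connection strength. If the probe also changes how easily cells fire, then any condition that affects this susceptibility can appear to change the connections.

Should night-time cells simply be more easily stirred by nerve stimulation, a score based on extra spikes would announce stronger coupling where there was none. Restricting it to cells without antidromic spikes wouldn't help, and nor would a clean bath control.

The early extra spikes in salamander actually persist with gap junctions blocked, and may partly reflect intrinsic excitability. The prolonged suppression generally does not persist, making it your better candidate. Choose cells above 1 Hz, average 100–200 shocks, and calculate the fractional drop from baseline in a late window, such as 80–320 ms. At both circadian times, repeat on the same cells in 100 µM meclofenamic acid, checking each phase in turn. Use the drug-sensitive suppression as your feedback score, and report any surviving excitation separately, with its mechanism left open.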